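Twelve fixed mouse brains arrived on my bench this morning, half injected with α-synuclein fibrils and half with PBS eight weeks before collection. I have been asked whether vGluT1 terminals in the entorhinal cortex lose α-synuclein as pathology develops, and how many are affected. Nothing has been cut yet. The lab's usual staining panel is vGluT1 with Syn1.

The usual panel would leave me unable to tell absent protein from hidden protein. Syn1 binds residues 91–99, on the margin of the fibril core, so aggregation may exaggerate the loss. My most important decision is to add an antibody that binds far away, and Syn9027 (130–140) fits.

1. I will test both antibodies on knockout tissue if I can get some.
2. I will cut three adjacent series per brain. One gets vGluT1 with Syn1, and another gets vGluT1 with Syn9027. Keeping them apart prevents cross-detection of primaries from the same host.
3. The third gets pSer129 to confirm pathology without competing with the C-terminal antibody.
4. I will segment on vGluT1 only and record background-subtracted α-synuclein intensity per terminal. I will also count terminal density, in case terminals themselves are disappearing.
5. Each antibody's negative control will set its threshold, which stays the same across groups.
6. I will average within each mouse, then obtain each antibody's positive fraction and its percent intensity loss, 100 × (1 − seeded mean / PBS mean).
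7. I will check that both label similar fractions in PBS mice, since a mismatch suggests unequal sensitivity. I will also vary the thresholds, because modest dimming can carry many terminals across a cutoff.

My report will open with both intensity estimates. These can be close even when the drops in positive terminals differ severalfold. A decrease at both epitopes supports true depletion. Anything extra with one antibody gets labeled possible masking, and I will not describe those terminals as empty.

The evidence for masking is thin, and affinity or thresholds could contribute, so I must compare the antibodies in my own tissue and borrow no correction factor. Truncation can also remove the C-terminal epitope. Any claim about solubility would require biochemical fractionation of unfixed tissue.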